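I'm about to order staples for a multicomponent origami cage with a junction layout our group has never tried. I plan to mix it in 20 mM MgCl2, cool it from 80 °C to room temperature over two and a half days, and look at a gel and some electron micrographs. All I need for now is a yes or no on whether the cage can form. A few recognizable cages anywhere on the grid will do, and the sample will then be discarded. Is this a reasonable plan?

Yes, use the broad ramp. Its drawback matters when you need a clean preparation of single particles. For some multicomponent designs at around your magnesium concentration, days of cooling leave many more multimers and aggregates than a few hours at the folding temperatures, without appreciably increasing the monomer band.

You only need to recognize a few cages in a disposable sample, so clumps elsewhere on the grid cost you nothing. You also don't know where this layout folds. Some designs assemble in the low 60s and others slowly in the mid-50s. A narrow program borrowed from another structure could skip the right temperatures and make a workable design look like a failure.

Run the full cooling range and load the product on agarose beside a scaffold-only lane. Image some of the mixture, along with material from any distinct leading band, and judge success by particle shape. Finding the exact folding temperatures can wait until you need clean cages in quantity. For this first look, go ahead as planned.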